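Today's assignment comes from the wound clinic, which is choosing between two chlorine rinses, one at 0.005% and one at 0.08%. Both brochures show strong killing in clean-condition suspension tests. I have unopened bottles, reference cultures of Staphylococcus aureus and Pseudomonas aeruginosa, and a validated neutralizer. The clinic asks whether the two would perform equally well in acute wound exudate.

Those brochures cannot settle it. A light albumin load spares chlorine that exudate would consume, and the weaker rinse may do nothing once peptides are present. Heavy albumin with erythrocytes risks the opposite error, even though its protein total looks realistic. I need the right ingredients.

My inoculum therefore goes into broth with 20 g/L peptone. One volume meets one volume of 3 g/L albumin for two minutes before eight volumes of rinse, making 2 g/L peptone and 0.3 g/L albumin. Evidence for this substitute is slim, so I will cross-check against equally diluted acute exudate.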